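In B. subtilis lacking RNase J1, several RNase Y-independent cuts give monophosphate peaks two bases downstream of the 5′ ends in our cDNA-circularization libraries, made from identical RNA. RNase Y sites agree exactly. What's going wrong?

Probably nothing is wrong. In B. subtilis lacking RNase J1, the 5′ hydroxyl ends left by EndoA and the glmS ribozyme can lose two nucleotides to an unidentified activity, exposing a monophosphate. Circularizing cDNA captures RNA 5′ ends whatever their chemistry, so it shows the true cut, whereas direct adapter ligation needs a monophosphate and sees the trimmed product. RNase Y leaves a monophosphate directly, so both methods agree.

My leading candidate for your sites is EndoA, the MazF-family toxin encoded by ndoA, whose cuts show up in exonuclease mutants. Trimming can repeat at its sites, so one cut may also give peaks four or more bases downstream. Other hydroxyl ends may behave similarly, but that is uncertain.

I would check these in order:

- Align the affected sites on the circularization ends and look for EndoA's recognition motif, UACAU, cut after the first U. A match at that position would be strong support and costs nothing. If glmS is expressed, its ribozyme site should show the same offset.
- Inspect the two extra bases in the raw reads. Reverse transcriptase can add untemplated nucleotides, shifting apparent ends upstream, but these should often mismatch the genome and affect RNase Y sites too. Your exact agreement there also makes a general read-trimming or coordinate error unlikely.
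- Split one RNA sample and treat half with T4 polynucleotide kinase and 1 mM ATP for 30 minutes at 37 °C, then clean up and make monophosphate libraries from both halves. A new peak two bases upstream after treatment demonstrates the hydroxyl end. Targeted RACE on three or four sites is enough for a first look.
- Delete ndoA in the RNase J1 mutant background. Both peaks should disappear relative to local RNA abundance if they come from EndoA cleavage, while the RNase Y sites remain.

If kinase reveals nothing, check whether the upstream ends are transcription starts by treating with RppH before ligation. Primer extension can independently confirm both lengths, and the upstream fragment should end immediately before the original cut. To map that end, use a strain lacking the four known 3′ exonucleases and dephosphorylate before ligation, since these cuts leave 3′ or cyclic phosphates.

Don't shift the coordinates to force agreement, or assume the same offset in wild type. Keep both positions, and provisionally annotate the upstream one as the cleavage site and the downstream one as its trimmed product.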